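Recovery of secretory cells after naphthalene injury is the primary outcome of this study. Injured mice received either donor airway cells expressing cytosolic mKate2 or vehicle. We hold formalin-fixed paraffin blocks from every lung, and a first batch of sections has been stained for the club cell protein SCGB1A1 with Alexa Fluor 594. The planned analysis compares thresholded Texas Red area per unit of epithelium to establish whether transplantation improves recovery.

A quick analysis could credit the transplant with restoring club cells when donor cells had merely settled in the airway. Their mKate2 can still fluoresce in dewaxed sections without any immunostaining, and its spectrum predicts that it will appear alongside Alexa Fluor 594. Every bright donor cell lacking SCGB1A1 would add false area, in the transplanted group alone.

The first batch will therefore be set aside. Tightening the threshold cannot distinguish sources of similar brightness, and masking donor cells would discard real staining.

1. Prepare rehydrated, DAPI-only sections from transplanted lungs and injured vehicle controls. Examine all intended channels with exposure and display held constant, looking for filled cell bodies specific to recipients of cells. This check is needed because survival has been described only qualitatively.
2. Stain new sections for SCGB1A1 using Alexa Fluor 647, with excitation near 640 nm.
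3. Fix a threshold that gives almost zero area in that channel on DAPI-only transplanted tissue, and verify stain specificity in vehicle lungs.
4. Compare the groups using only the new measurements.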